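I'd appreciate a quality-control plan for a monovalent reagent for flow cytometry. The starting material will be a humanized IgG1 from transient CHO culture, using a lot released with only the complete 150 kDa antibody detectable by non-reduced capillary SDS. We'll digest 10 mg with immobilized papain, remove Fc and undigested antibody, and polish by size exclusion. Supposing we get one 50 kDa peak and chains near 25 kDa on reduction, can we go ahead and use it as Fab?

Yes, those checks suffice here. Size becomes ambiguous when Fab is made by co-expressing separate chains, because certain humanized heavy chains in transient CHO culture pair with themselves and give a 50 kDa look-alike. Your fragments will come from IgG whose chains are already correctly paired. A full-length heavy-chain homodimer would run near 100 kDa, and your lot's release test covers that. You don't need an intact mass to establish pairing.

1. Run a small digestion time course, and choose the shortest incubation that consumes nearly all the IgG.
2. Digest the remainder under those conditions and remove the papain resin.
3. Remove Fc and residual IgG, then collect the main size-exclusion peak. Leave out its leading edge, since bivalent material would undermine your experiment.
4. Run non-reduced and reduced gels, looking for the usual Fab band and chains near 25 kDa, respectively.
5. Measure the concentration by absorbance.

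If the profiles are as you expect, label the pool as Fab and titrate it on your cells.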